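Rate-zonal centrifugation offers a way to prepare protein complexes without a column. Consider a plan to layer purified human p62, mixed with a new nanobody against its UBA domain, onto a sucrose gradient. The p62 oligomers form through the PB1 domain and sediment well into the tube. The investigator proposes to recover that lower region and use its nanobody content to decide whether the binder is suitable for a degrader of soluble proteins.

Sedimentation depends on the mass and shape of the entire particle. A binder adds a little mass to each subunit, but if it also separates the subunits, the complex stays nearer the top. Sampling only the lower region can then make a good binder look like a nonbinder and conceal its effect on assembly.

A distant epitope does not exclude this outcome. One ubiquitin-competitive UBA nanobody breaks up human p62 oligomers by an unknown mechanism, making the protein elute near an assembly-defective mutant on size exclusion. For a new nanobody, this is a risk to test as follows.

1. Incubate 12.5 µM p62 with 0–8 molar equivalents of binder for 2 h at 4 °C. Prepare binder alone and the K7A/D69A PB1 mutant as references.

2. Spin all samples through matched gradients, under conditions that separate untreated p62 from the mutant. Collect from top to bottom, and resuspend any pellet.

3. Examine everything on gels, excluding proteolysis and precipitation. Intact p62 shifting upward toward the mutant indicates disruption. Binder traveling with rapidly sedimenting, soluble p62 means large assemblies survive. Resolve ambiguous shifts by size exclusion.

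4. Test the resulting degrader on soluble, multimerized, self-oligomerizing and mitochondrial mCherry-GFP reporters. Score red-only puncta and protein loss at 72 h, including p62 fused directly to the targeting module to show whether each cargo is degradable.

5. Verify with knockouts that clearance requires p62 and ATG5.

The assembly result matters because recruited p62 must oligomerize to clear soluble cargo. In HeLa cells, a degrader made from the known disruptive nanobody can clear mitochondria yet miss soluble proteins, probably through lost assembly, although blocked ubiquitin binding is another explanation. If the gradient shows disruption, first try a binder that preserves both properties before investing in the soluble target.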